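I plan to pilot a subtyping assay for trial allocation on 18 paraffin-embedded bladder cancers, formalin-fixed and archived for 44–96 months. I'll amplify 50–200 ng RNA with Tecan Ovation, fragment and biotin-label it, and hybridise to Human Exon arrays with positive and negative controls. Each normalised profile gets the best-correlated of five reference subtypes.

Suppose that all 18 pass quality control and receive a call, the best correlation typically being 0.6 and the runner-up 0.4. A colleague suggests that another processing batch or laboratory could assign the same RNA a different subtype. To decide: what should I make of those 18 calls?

A best-match classifier always returns something, so I learn less from getting 18 calls than from their typical lead of 0.6 over 0.4. I need to set that gap against what reprocessing could do.

A change in overall brightness or scale leaves a correlation untouched, so only gene-specific changes matter. As a rough estimate, I'll allow 100 effectively independent classifier genes and new technical noise half as large as the profile's spread. That moves the gap between two correlations by about 0.05 to 0.07, against a lead of 0.2. A typical call would seldom flip, although one with a lead of 0.05 easily could. A systematic batch shift wouldn't average away so well, but it would have to lower one subtype's genes and raise its rival's. With the same kit, array and normalisation, I see little reason for a shift that large and well aligned, given that the main subtype markers differ severalfold or more.

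Could usable template run out in blocks four to eight years old? At roughly 10 to 20 pg per cell, 50 ng represents a few thousand cells' RNA. Even if only a tenth can be copied, moderately expressed genes supply thousands of templates, giving sampling noise of a few per cent. Fragmentation will cost me weak transcripts, but short probes spread across exons tolerate it, and correlations of 0.6 alongside passed quality control argue that substantial signal survived.

I would take these as credible subtype calls and expect the same RNA to receive the same label in another batch or laboratory in most or all cases. I'd check each tumour's own margin and flag near ties, since any disagreements should fall there. Before allocating patients, I'd lock the normalisation and document concordance on split RNA, because this pilot hasn't measured it directly, but I expect that exercise to confirm the calls.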